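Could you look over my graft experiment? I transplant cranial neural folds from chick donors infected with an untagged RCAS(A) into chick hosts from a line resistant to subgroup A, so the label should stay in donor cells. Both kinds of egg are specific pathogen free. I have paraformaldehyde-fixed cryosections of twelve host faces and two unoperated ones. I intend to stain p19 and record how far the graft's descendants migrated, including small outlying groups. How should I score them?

Chicken cells can contain p19 without ever meeting your vector, because endogenous proviruses often make Gag, even in pathogen free stock. Resistance to subgroup A does not prevent this. Host patches can be only a few cells in size and would pass for distant migrants. They also differ between embryos of one flock, so two negative faces cannot vouch for the other twelve.

Identify donor cells by subgroup A envelope, which the subgroup E endogenous loci do not encode.

1. Apply chicken anti-A serum overnight at 4°C, beginning at 1:5000, and then fluorescent anti-chicken IgY.
2. Validate it yourself, as there is little evidence behind it. Titrate on infected donor and unoperated host tissue, and omit the primary once to check for embryonic IgY. Unoperated tissue with Gag should show no envelope.
3. If you lack a working serum, use an in situ probe for the subgroup-specific portions of gp85.
4. Measure migration distances only to envelope-positive cells. Remember that any donor cells that escaped infection will be unlabeled.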